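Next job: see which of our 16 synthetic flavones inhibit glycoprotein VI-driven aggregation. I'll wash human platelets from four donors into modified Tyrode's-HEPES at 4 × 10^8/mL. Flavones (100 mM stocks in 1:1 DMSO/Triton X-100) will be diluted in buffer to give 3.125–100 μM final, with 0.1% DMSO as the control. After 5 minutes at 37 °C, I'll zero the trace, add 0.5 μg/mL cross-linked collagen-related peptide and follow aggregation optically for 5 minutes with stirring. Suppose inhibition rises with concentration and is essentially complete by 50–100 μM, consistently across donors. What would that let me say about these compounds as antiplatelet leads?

I should first work out what else enters the cuvette with each flavone. Reaching 100 μM means a 1,000-fold dilution, which leaves 0.05% DMSO and 0.05% Triton X-100, or roughly 0.85 mM detergent. That becomes about 0.4 mM at 50 μM flavone and 0.2 mM at 25 μM. Triton forms micelles at roughly 0.2–0.3 mM, so my upper doses are in the range used to lyse cells, while my control contains none.

Could the platelets soak it up harmlessly? At 4 × 10^8/mL they supply very roughly 0.1–0.2 mM phospholipid, so at the top dose detergent outnumbers lipid several times over, with no plasma protein to bind it. Membranes become leaky well before they dissolve, and this takes seconds to a minute or so, against my five-minute incubation. Lysis would clear the suspension, but zeroing afterwards would hide that change. The flat trace following agonist would then look like complete inhibition, in every donor.

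The flavones might also damage platelets themselves at 50–100 μM. However, that would depend on structure, whereas each flavone molecule arrives with eight or nine molecules of a known lytic agent. Triton alone is enough to explain the whole curve, and even the lowest dose carries about 25 μM.

So I could say nothing about these compounds as leads. The likeliest explanation is detergent damage, and I would expect all 16 to give similar curves. I can confirm this by running the DMSO/Triton vehicle alone at each dilution, watching transmission before zeroing and measuring lactate dehydrogenase release. Then I'll remake the stocks in neat DMSO, hold it at 0.1% throughout and lower the top dose where solubility requires. Only inhibition that persists in intact platelets would count, and I would compare it against thrombin before suggesting any selectivity for glycoprotein VI signalling.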